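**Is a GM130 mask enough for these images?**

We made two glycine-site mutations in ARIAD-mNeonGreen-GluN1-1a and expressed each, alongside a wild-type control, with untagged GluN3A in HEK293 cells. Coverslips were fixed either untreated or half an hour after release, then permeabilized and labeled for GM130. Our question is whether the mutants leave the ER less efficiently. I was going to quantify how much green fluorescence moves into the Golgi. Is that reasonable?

**Best answer:** Yes, that suits your receptors. A Golgi measurement depends on cargo gathering there in visible amounts. It runs into trouble when GluN1 is paired with GluN2A, because even wild type can give a flat GM130 curve while arriving at the plasma membrane within an hour. That pairing calls for surface staining. You used GluN3A, which gives Golgi enrichment at the time you chose, so carry on with your existing coverslips.

Outline each cell and threshold its GM130 channel, applying the same rule throughout. After background subtraction, calculate enrichment as the average green intensity within the mask divided by the average outside it but still within the cell. Then compare how much release raises that ratio for each mutant and for wild type, across independent transfections. The untreated samples matter because some ER overlaps the mask even when nothing has moved. A blunted rise points to reduced ER-to-Golgi delivery.

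Not every lab sees the same trafficking behavior, so look at your wild-type pair first and verify that the ratio climbs.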